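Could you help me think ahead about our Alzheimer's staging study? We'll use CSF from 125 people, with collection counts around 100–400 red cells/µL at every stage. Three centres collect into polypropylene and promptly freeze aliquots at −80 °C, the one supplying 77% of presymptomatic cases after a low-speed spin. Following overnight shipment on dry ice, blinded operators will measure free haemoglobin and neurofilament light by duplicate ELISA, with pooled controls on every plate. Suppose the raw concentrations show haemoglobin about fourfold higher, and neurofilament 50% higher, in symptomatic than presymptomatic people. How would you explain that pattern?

The detail that stands out is that only one centre spins before freezing, and it supplies most of your presymptomatic cases. Spinning removes intact red cells. In unspun CSF, freezing and thawing bursts them, and the ELISA reads their contents as free haemoglobin. Similar counts at collection therefore don't mean similar contamination at assay.

Are there enough cells to matter? Each holds roughly 30 pg of haemoglobin, so 100–400 cells/µL could release about 3–12 µg/mL. Promptly spun CSF would usually contain well under 1 µg/mL, so the released haemoglobin would dominate. If nearly all symptomatic samples are unspun, against 23% of presymptomatic samples, the ratio of group means would be roughly 1/0.23, or about four. Processing alone could produce your whole haemoglobin difference. Blinding, duplicates and plate controls won't help, because the difference is already in the tubes.

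Neurofilament light behaves differently. It comes from axons, red cells are not a meaningful source, and it stays in the supernatant during a low-speed spin. Its concentration in blood is also much lower than in CSF, so this trace of blood adds essentially nothing. A 50% rise plausibly reflects greater axonal injury in symptomatic people, though it needs the usual adjustment for age.

I would therefore read the haemoglobin rise as a probable processing artefact, with no basis yet for inferring microbleeds or barrier damage, and the neurofilament rise as probably biological.

Have all three centres use the same spin before freezing. For samples already banked, spinning after thawing won't remove the released haemoglobin, so compare stages within each centre. You can also split a few fresh samples and freeze them spun and unspun. I'd expect much more haemoglobin in the unspun halves, with neurofilament almost unchanged.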